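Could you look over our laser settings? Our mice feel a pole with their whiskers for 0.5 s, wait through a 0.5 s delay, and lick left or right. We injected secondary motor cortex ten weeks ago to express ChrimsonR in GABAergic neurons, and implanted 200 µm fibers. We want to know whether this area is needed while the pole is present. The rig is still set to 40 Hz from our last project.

Start at 10 Hz instead, with 2 ms pulses of 635 nm light at 2 mW from the patch cable tip. Cortex can stay suppressed far longer than opsin and GABA-A decay times suggest. At 40 Hz you could silence the delay too, and mistake a memory deficit for a sensory one. Tapering the light may not prevent that.

Evidence for these settings is limited, so check them with an optrode in awake mice with matching expression time. Test 5, 10, 20 and 40 Hz about 20 times each, recording 4 s of baseline, a 0.5 s train and several seconds afterward. For suppressed units, calculate suppression as 1 − (train firing rate / baseline firing rate).

Keep the lowest rate that gives nearly complete suppression, provided recovery takes only a small part of the delay. Go up if spikes return between pulses, and down if inhibition lingers. If no rate works, vary power and pulse width. Recalibrate for any additional region, since the superior colliculus, for example, can need 20 Hz.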